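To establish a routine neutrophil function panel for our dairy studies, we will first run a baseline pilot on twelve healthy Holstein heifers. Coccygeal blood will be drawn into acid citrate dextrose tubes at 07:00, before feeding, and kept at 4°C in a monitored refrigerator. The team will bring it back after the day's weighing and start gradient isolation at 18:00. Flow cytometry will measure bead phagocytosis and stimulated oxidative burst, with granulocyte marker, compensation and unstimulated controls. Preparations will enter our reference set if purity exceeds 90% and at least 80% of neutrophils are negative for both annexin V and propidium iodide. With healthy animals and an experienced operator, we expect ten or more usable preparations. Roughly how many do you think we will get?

Getting ten from twelve needs each preparation to have about an 85% chance of clearing both thresholds. Healthy heifers and a uniform pre-feeding draw remove much of the trouble from inflammation and immature cells, and citrate is a reasonable anticoagulant. Your flow controls will help you measure the cells properly, though they can't improve what reaches the cytometer.

What reaches it will have spent eleven hours in whole blood before isolation even starts. Cold slows apoptosis, so I wouldn't assume the cells will be dead. But neutrophils tolerate storage poorly, and chilling followed by rewarming can activate them, promote clumping and shift their density. Injury may only show as annexin V binding after centrifugation and red cell lysis. The refrigerator log confirms the temperature without ruling out any of this, and an experienced operator can't reverse it.

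Is there enough margin to absorb that? If a fresh preparation were 90 to 95% double negative, losing another ten to fifteen points would put it on your cutoff. All twelve share the same delay, so they could fail together.

Purity has little slack either. Cattle blood is rich in lymphocytes, so modest carryover matters, especially if storage blurs the separation. Eosinophils also tend to travel with the neutrophils. With an illustrative count of 30% neutrophils and 4% eosinophils, a perfect granulocyte isolation would be only 88% neutrophils. A marker that labels both would hide that, and good health doesn't exclude such a count.

Even supposing ten did pass, would they give you a baseline? A living, annexin-negative neutrophil can still have altered phagocytosis or a primed or blunted burst. Unstimulated controls would reveal overt activation, but they have been stored too, so they can't show what the fresh response would have been.

As scheduled, I'd budget for about five usable preparations rather than ten. That is a rough judgement, and getting only one or two wouldn't surprise me. I would send the blood back ahead of the weighing team so that isolation starts within about two hours of collection, and exclude eosinophils by their autofluorescence when assessing purity and function.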